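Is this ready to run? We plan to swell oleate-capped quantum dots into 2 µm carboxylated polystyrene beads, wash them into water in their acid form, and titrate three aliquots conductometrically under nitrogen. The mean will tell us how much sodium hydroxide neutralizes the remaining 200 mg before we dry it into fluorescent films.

Best answer: Your method responds to a whole class of groups, and your beads have several ingredients. Such a total misleads when it is credited to just one contributor. With these beads, that happens when people read titration as coupling capacity. The dots gather at the surface and probably block carboxyls, while their oleate apparently adds groups that only protons reach. Couplable sites can drop to a third as the total rises, so conjugation calls for a reporter bound to the loaded beads, released and read in the supernatant.

You, however, want to know how much base the suspension consumes. Every titratable group belongs in that answer, whatever carries it, and titration measures exactly that. Run your three aliquots and scale the mean by bead mass.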